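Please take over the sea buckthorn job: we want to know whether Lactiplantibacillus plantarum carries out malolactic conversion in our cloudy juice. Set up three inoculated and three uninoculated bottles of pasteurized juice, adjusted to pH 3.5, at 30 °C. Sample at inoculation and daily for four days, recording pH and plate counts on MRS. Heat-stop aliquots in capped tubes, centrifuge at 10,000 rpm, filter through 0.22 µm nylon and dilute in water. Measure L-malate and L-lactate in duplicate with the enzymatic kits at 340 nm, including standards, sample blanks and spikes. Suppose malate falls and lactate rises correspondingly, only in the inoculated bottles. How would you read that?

Malolactic conversion yields one mole of L-lactate and one of carbon dioxide per mole of L-malate. A corresponding rise should therefore be judged in molar terms, equivalent to roughly 0.67 g of lactic acid per gram of malic acid lost.

The main alternative source of lactate is sugar fermentation, from which L. plantarum makes both the D and L forms. Rising lactate alone would thus be ambiguous, but sugar fermentation would not explain a matching loss of malate. Sea buckthorn juice is also typically rich in malate and fairly low in sugar, and pH 3.5 favours malate decarboxylation. Native microbes, surviving fruit enzymes and chemical loss are poor explanations, since they should also affect the uninoculated bottles.

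The juice could interfere with the assays, because pulp and oil scatter light, while pigments and phenolics can absorb at 340 nm or inhibit the kit enzymes. Clarification and dilution reduce these effects, sample blanks account for background absorbance, and spikes reveal poor recovery. Nylon can bind some acidic compounds, but any loss should be small against this much malate and similar in both arms. Both acids tolerate a brief heat stop, and capping prevents concentration by evaporation. None of these artefacts would readily create opposite, matching changes only after inoculation.

Flat plate counts would not undermine the result, because cells can convert malate without multiplying. A modest pH rise would support it, although buffering and some acid production from sugar could mask that shift.

Provided the planned standards and spikes behave normally, the result can be read with high confidence as malolactic conversion by the inoculated L. plantarum in this juice at pH 3.5 and 30 °C. The risk that some lactate comes from sugar does not threaten that conclusion, and the work should go ahead as planned.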